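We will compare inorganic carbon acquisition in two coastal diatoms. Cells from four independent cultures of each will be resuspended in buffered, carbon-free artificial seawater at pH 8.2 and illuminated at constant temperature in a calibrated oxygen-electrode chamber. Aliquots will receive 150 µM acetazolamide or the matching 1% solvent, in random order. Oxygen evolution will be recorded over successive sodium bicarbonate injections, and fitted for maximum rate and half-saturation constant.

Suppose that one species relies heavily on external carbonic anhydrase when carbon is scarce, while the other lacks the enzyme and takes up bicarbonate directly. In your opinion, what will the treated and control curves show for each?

Let's imagine that we reached the wrong answer despite a good calibration and healthy solvent controls. What could those checks have missed? The main candidate is acetazolamide acting inside the cells, on photosynthesis itself or on internal carbonic anhydrases, so that we mistook general inhibition for a loss of external CO2 supply.

For that to mislead us, enough drug would have to enter during a short assay to depress oxygen evolution substantially. Acetazolamide penetrates cells poorly, and 150 µM is an ordinary concentration for blocking the external enzyme, with no expected direct action on the photosystems or Calvin cycle. We would also have clues in the curves: damaged photosynthetic machinery should lower the rate even at saturating carbon, and probably in both species. This is an unlikely explanation for a selective shift at low carbon.

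We might instead miss a real effect if uncatalysed bicarbonate conversion kept up with demand. At a buffered pH of 8.2, however, CO2 is under one percent of the inorganic carbon and is replenished slowly. A species that relies heavily on the enzyme should fall well short at the first additions.

So we expect the enzyme-dependent diatom's treated curve to shift to the right, with a shallower initial slope and a clearly higher half-saturation constant, while approaching roughly the control maximum once bicarbonate is saturating. For the direct bicarbonate user, treated and control curves should nearly coincide, with neither parameter changing appreciably.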